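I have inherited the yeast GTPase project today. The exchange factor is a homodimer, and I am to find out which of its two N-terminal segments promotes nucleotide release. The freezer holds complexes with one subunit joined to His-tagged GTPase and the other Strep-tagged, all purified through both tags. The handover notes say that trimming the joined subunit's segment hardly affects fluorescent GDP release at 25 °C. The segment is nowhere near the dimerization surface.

Before I believe that segment is dispensable, I need to know what is in the cuvette. The two tags tell me the chains were together on the resin. If the segment's grip on the GTPase helps hold everything together, trimming it could let the Strep subunit escape afterward. That subunit is full length, so it would form wild-type dimers that might do the missing work.

First, I need the whole panel: wild type, each single truncation and the double truncation. My controls will be GTPase alone and GTPase mixed with unjoined exchange factor.

Second, I will purify afresh and run early and late Strep fractions on a gel. Homodimers have two tags and should linger, so surplus Strep chain late in the elution is a warning. I will pool only early fractions with equimolar chains.

Third, I will gel-filter in the cold and assay straight away. Cold seems to help, but I cannot count on a clean sample staying clean.

Fourth comes the measurement everything rests on. Every construct goes through size exclusion with multiangle light scattering at 25 °C in assay buffer. I am looking for free dimer and for material around double the intended mass. Neither a well-behaved wild type nor a plausible elution volume will settle this.

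Fifth, I will compare nucleotide binding, release and turnover. If a mutant behaves like the unjoined wild-type mixture, or releases normally but turns over poorly, I should suspect free dimers.

Sixth, I will assign roles only from constructs that remain one species of the right mass. If the reciprocal truncation is intact and active, the joined segment is sufficient. Rates from unstable samples, high or low, get labeled as mixtures. If both single truncations hold together without swapping subunits, I can compare them directly.

Finding dissociation would still leave rescue an inference. I would test its plausibility by titrating wild-type dimer into the double truncation.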